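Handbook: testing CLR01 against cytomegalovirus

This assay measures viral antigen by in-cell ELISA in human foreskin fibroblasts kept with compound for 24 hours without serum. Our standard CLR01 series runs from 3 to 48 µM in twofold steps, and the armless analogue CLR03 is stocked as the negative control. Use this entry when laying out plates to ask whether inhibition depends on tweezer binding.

1. Titrate each compound under assay conditions, measuring MTT signal and counting nuclei. CLR03 can harm these cells above about 16.7 µM while CLR01 spares them at 50 µM, but that boundary is uncertain.
2. Pair equal doses only where both preserve 90% of vehicle viability, provisionally 3 to 12 µM. Dying control cells lower antigen signal, making specific inhibition look nonspecific.
3. Compare higher CLR01 doses with vehicle and monitor viability. Report their binding dependence as untested, because low-dose CLR03 does not match them.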